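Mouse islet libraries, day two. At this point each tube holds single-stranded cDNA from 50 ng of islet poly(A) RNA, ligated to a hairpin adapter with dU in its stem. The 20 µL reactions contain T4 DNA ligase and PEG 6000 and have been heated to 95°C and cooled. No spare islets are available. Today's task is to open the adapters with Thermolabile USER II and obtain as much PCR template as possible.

1. Add 30 µL water, purify on a silica column that retains short single strands, and elute in 16 µL water. Sacrificing about a tenth here is worthwhile, because digestion in the heated ligation leaves roughly nine tenths of the product closed, even though free adapter cuts well in ligation buffer.
2. Add 2 µL each of 10× CutSmart and USER II (1 U/µL), and incubate at 37°C for 15 minutes. Most hairpins now open and can be amplified.
3. Repeat the column before PCR to remove adapter fragments that could form dimers.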